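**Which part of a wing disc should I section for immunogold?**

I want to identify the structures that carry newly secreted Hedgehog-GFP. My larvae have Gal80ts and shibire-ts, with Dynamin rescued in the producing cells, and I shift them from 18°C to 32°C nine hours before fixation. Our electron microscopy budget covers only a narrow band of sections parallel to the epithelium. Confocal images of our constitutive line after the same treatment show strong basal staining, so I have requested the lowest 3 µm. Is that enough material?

That band is likely to miss much of your protein. The constitutive line had Hedgehog in place before endocytosis stopped, and its basal staining could come from that older pool or from greater total expression. Your shift starts production and the block together. Under those conditions, cholesterol-modified Hedgehog appears as puncta that favour the apical region, with some lying basolaterally, and the basal membrane buildup is absent.

Before trimming any blocks, examine identically treated siblings by confocal microscopy. Scan the entire thickness and lumen at about 0.5 µm intervals, with phalloidin as a landmark and uninduced discs to define background. Use XZ views to choose your band, which will probably be apical or subapical. This check matters because the apical preference is only qualitative. Concentrate within about 10 µm of the source, where most puncta should lie, and distinguish them from peripodial expression. Alternatively, cut perpendicular sections spanning the full cell height.

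Gold labelling will show what the accumulated protein associates with. It will not establish a transport route, and fixation can remove delicate basal protrusions.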